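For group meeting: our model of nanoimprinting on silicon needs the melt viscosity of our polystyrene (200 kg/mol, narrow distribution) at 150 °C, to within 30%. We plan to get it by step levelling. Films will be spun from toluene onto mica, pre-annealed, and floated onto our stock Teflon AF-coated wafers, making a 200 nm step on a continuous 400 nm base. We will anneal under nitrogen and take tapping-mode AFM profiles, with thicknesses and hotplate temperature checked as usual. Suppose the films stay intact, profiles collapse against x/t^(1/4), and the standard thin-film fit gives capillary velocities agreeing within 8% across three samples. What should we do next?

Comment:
Dividing surface tension by the fitted capillary velocity would give us a viscosity, provided the fit describes the flow we actually had. Surface tension is known far better than 30%, and temperature, although it matters steeply at 150 °C, has been checked. Confinement seems unimportant because the chains are roughly 12 nm in radius of gyration within a 400 nm base. Residual spinning stress or elasticity should be limited by pre-annealing and would tend to spoil the collapse as they relaxed.

The lower boundary is harder to dismiss. The standard fit assumes that the melt does not slip, whereas we have well-entangled polystyrene on a fluoropolymer to which it barely adheres. With a slip length b, the mobility of a film of thickness h rises by a factor of about 1 + 3b/h. At our mean thickness of 500 nm, just 50 nm of slip makes levelling 30% faster, and a few hundred nanometres would make the apparent viscosity two or three times too low. Such lengths are plausible here, although we don't know the value at these gentle stresses.

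Our good results would not exclude this. Moderate slip preserves the quarter-power scaling and changes the profile so little that the fit can absorb it into the velocity. Three samples with the same thicknesses and coating would share the bias, so agreement within 8% only shows repeatability. Nor would that bias carry over usefully to imprinting on silicon, where the interface is different.

So we will next float the same stepped films onto clean silicon with its native oxide, where chain adsorption should make slip negligible, and anneal them beside a Teflon AF sample. The thick base should remain intact over the levelling time. Slower levelling on silicon would point to slip, while matching rates would vindicate the first measurements. We think the risk of exceeding our tolerance is substantial, though unproven, and either way the silicon value goes into the model.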